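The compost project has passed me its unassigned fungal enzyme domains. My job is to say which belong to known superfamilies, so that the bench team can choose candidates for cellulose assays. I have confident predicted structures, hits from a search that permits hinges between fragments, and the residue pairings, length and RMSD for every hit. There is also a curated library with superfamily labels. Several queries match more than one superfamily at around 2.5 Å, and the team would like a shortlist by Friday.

The usual move would be to favor long hits with low reported RMSD, but those values were measured after each fragment had been moved into place. Unrelated enzymes contain similar small pieces, so they benefit greatly from that freedom too, even with a cost per hinge. This could explain my competing assignments. I should trust the search to propose matches and then test whether they fit all at once.

First, I'll export the N pairings for each hit. If the program finishes by adding residues under a rigid distance cutoff, I'll try to get the earlier list, since that stage alters both features.

Second comes the essential change. I'll ignore the fragment transformations and take the matched Cα positions from the untouched models and library files.

Third, I'll subtract each side's matched-atom centroid to obtain column vectors aᵢ and bᵢ. I'll build H = Σbᵢaᵢᵀ, decompose it as USVᵀ, and use R = V diag(1, 1, det(VUᵀ)) Uᵀ.

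Fourth, I'll evaluate √(Σ‖aᵢ − Rbᵢ‖²/N) with every pair included, however far apart. This should usually exceed the bent value for those residues.

Fifth, I'll put labeled library pairs through the same process and train s = RMSD − mN, choosing the slope and cutoff that remove the most negatives while keeping 90% of homologs. Low scores make the shortlist. Should anyone want p-values, I'll standardize s against random unrelated pairs and take the lower normal tail, provided that distribution fits.

Finally, I have no figure for the expected gain, so I'll measure true negative rates for bent and rigid scores at matched sensitivity on reserved superfamilies. Sequence-similar decoys get their own tally. Hits with an obvious large hinge will get a visual check and perhaps separate domain scores. I'll also tell the team that an unrelated enzyme with the same fold might still pass.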